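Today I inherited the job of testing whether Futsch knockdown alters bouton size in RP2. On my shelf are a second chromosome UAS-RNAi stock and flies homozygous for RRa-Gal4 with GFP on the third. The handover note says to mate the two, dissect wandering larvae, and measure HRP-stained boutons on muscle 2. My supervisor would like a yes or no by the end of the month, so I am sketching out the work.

A quick "no effect" could clear Futsch without ever properly testing it. Those third instars would have one driver-GFP chromosome, enough to label aCC on muscle 1, but RP2's terminals on 2, 9 and 10 generally need two.

I will ask for extra time to make a stock homozygous for both RNAi and driver, then mate it to the driver stock. Controls will also be driver homozygotes.

Since others report varying patterns, I will verify GFP against HRP in these larvae, and check that Futsch drops in RP2, before measuring anything.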